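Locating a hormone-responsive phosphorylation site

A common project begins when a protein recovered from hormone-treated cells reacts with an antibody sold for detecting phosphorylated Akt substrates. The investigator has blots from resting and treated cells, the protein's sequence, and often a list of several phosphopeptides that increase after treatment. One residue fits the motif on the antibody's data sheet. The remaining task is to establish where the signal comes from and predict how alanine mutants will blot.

It is tempting to mutate the matching residue and expect an empty lane. However, the advertised motif describes a preference. Akt-substrate antibodies nominally require arginines at −3 and −5, but can also bind PKA-type sites, which have them at −2 and −3. A protein with one perfect match may therefore carry several detected sites. When multiple basic sites respond, the sound prediction is that the band will survive any single substitution and disappear only with combined mutations.

Begin by cataloguing responsive sites through mass spectrometry of resting and stimulated protein, recording regions that were not covered. Regard every site with nearby upstream basic residues as a possible contributor. Closeness to the consensus does not predict its share of the signal.

Next, blot wild type, each single mutant and combined mutants under both conditions. Divide each phospho-signal by total recovered protein, and subtract the resting value from the stimulated value. The mutant's difference divided by the wild type's difference is the retained fraction.

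Add substitutions until induction reaches background, and verify that the resulting protein still functions. This implicates a group of residues. To learn whether a particular member is detected, restore it alone in the combined mutant.

Then confirm each site on endogenous protein with a site-specific antibody validated against its mutant. Persistence of a motif band after mutation does not show that the removed residue was unphosphorylated.

Finally, identify the kinase using agonists, inhibitors or knockouts, with known substrates as controls. The antibody's name is no guide, since PKA can phosphorylate even a full Akt consensus site.

The supporting mutant evidence is narrow and qualitative, and other antibodies must be checked with their own mutant panels. One substitution can still suffice when only one recognizable site is phosphorylated.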